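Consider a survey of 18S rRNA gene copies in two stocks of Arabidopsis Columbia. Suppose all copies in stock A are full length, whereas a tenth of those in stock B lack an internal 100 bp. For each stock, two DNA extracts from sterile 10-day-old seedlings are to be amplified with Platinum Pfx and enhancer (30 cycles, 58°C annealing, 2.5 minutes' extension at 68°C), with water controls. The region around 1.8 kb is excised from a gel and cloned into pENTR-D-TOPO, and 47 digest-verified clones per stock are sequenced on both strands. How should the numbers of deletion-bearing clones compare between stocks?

Let's follow a deleted copy from the seedling to the sequence. With hundreds of rRNA genes per genome, each extract should represent the stock well. An internal deletion leaves both primer sites intact, so we get a product of about 1.7 kb alongside the 1.8 kb one. The extension time accommodates both, and a length difference of about 6% should give the shorter one only a modest advantage.

Next we reach the gel, where we could leave that product behind. On an ordinary agarose gel, the two run roughly a millimetre or two apart, so a slice of the region around 1.8 kb should normally take both. Late PCR cycles can pair some deleted strands with full-length ones, and these heteroduplexes may run more slowly, but we would need to lose most of the variant to erase the contrast. That is unlikely without a long run and a tightly trimmed band. Both products have the same ends for TOPO cloning, and both should pass a routine digest check for an insert of about the right size.

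Could we instead create deletions along the way? Polymerase can skip across a folded template, and plasmids can recombine in bacteria. To blur this comparison, though, such events would have to affect several percent of clones, whereas they should be rare for an insert like this. Stock A undergoes the same handling and shows us that background. Sequencing both strands would not exclude an artefact, but identical breakpoints in both B extracts, absent from A, would be persuasive.

So we expect about five deletion-bearing clones from B, since a tenth of 47 is 4.7, and none from A. Sampling alone makes roughly one to nine unsurprising for B, with under a 1% chance of none if recovery is proportional. The survey should reveal the variant, while estimating its frequency only roughly.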